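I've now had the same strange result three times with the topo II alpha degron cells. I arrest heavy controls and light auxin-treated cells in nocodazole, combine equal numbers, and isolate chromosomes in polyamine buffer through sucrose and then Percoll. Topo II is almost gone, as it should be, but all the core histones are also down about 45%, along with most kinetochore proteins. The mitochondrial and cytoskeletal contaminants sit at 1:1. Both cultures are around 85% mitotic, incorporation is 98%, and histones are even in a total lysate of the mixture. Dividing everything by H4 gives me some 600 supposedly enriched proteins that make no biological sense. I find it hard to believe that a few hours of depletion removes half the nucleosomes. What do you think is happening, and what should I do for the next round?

Most likely you are recovering only about 55% as many chromosomes from the depleted cells. Histones are equal in the input, and chromosomal proteins fall together while contaminants stay at 1:1. Mixing early cannot correct for chromosomes that behave differently during purification. Dividing by H4 then inflates every unchanged contaminant about 1.8-fold, which probably explains your 600 hits.

For the next round, match the samples after purification:

1. Isolate heavy and light chromosomes separately, growing extra depleted cells. Pool about three preparations per condition to average out handling variation.
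2. Measure DNA with PicoGreen before adding SDS, and combine equal DNA masses.
3. Check that histones are near 1:1 before committing to full runs, and only then normalize to H4.

Include a label swap with independent pools. Contaminants may still look enriched, since they need not track DNA.

As for the loss, chromosomes lacking topo II stay entangled and can pellet with the debris in the clearing spin. Poorly compacted ones may sediment outside your collection window. They may also be fragile, as condensin-depleted chromosomes appear to be, though that is uncertain for topo II.

To tell these apart, run one mixed preparation and keep everything, including the debris pellet, supernatants, and all fractions and pellets from both gradients. Measure histone light/heavy ratios in short MS runs and inspect each fraction with DAPI. Excess light histone in the debris calls for a gentler clearing spin, or none. If it lies elsewhere in a gradient, pool more widely. If it is in fragments near the top, lyse more gently.

If yield stays too low, pellet everything through a single sucrose cushion, or use formaldehyde-based chromatin enrichment (ChEP) on the mitotic cells. Both are dirtier but depend less on chromosome shape. Adding auxin only after arrest may also reduce entanglement, although that tests maintenance of chromosome structure rather than assembly.

Your three existing datasets can suggest candidates, but normalization alone may not rescue them. Define chromosomal proteins independently, using published chromosome proteomes, and normalize only those to the median of the core histones. Most kinetochore proteins should then come out unchanged. Treat anything with a raw ratio near 1:1 as possible background. Even with DNA matching, confirm interesting hits by immunofluorescence in intact cells, because the chromosomes you recover may be the least affected ones.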